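A platelet on coated glass can lose half its pulling force and keep its shape. Mild inhibition of the motor protein myosin barely alters its outline, probably because building a normal-looking skeleton takes little motor activity. In general, an outcome that is easily achieved says little about the strength behind it.

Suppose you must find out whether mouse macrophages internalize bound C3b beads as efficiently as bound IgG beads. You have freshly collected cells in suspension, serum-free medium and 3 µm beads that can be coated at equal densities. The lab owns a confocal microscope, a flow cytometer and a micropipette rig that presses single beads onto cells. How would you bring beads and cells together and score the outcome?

One of these options imposes the contact, which could make success too easy to distinguish a weak stimulus from a strong one.

| Part | Platelet | Macrophage |
|---|---|---|
| Quantity wanted | Pulling force | Uptake after binding |
| Undemanding outcome | Normal shape | Engulfing a pressed-on bead |
| Possible mistake | Missing a weak motor | Overrating a weak coating |

Neutrophils readily take both coatings from a pipette, yet internalize bound C3b beads less efficiently in suspension. Forced contact is an unproven explanation, and macrophages may rank the coatings differently, so measure their ranking in freely mixed samples and keep the pipette for mechanics.

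Shake about ten Atto647-oligonucleotide beads per cell at 37°C, starting with 10–25 minutes and titrating the coating below maximal uptake. Chill, split, and give one half 1 µM complementary quencher for ten minutes to darken outside beads. Fix both and measure background-subtracted mean cell fluorescence with quencher (Q) and without (U). Compare (Q/U − r)/(1 − r), where r is the quenched-to-unquenched ratio of free beads.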